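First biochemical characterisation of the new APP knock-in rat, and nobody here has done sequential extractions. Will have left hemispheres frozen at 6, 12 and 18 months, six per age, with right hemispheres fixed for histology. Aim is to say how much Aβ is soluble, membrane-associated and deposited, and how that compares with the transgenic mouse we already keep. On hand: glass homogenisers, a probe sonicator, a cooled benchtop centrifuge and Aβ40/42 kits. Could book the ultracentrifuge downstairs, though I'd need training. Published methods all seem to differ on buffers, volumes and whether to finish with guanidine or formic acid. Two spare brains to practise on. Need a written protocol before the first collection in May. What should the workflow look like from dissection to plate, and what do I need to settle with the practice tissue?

I'd use TBS, Triton and then guanidine, and book the ultracentrifuge training now, since benchtop spins leave small membranes and large Aβ aggregates in the soluble fraction. These aggregates probably include fragments of diffuse plaques, so a model with looser deposits can look richer in soluble Aβ at 16,000 g yet poorer at 100,000 g.

1. Perfuse with cold PBS, dissect consistent regions from the left hemisphere, weigh, snap-freeze and store at −80°C.
2. Homogenise 100 to 150 mg in ten volumes of TBS with protease inhibitors and EDTA, using glass homogenisers. Spin at 100,000 g for an hour at 4°C and collect the soluble fraction.
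3. Resuspend in the same volume with 1% Triton X-100, mix cold for 30 minutes and respin for the membrane-associated fraction.
4. Sonicate the pellet in 5 M guanidine, 50 mM Tris, pH 8, mix for four hours at room temperature and clarify for the deposited fraction.
5. Freeze single-use aliquots. Assay in duplicate with buffer-matched standards, diluting guanidine to 0.1 M or less, and report pmol per gram.

With the practice brains, settle dilutions, spike recovery and reproducibility between replicate extractions. Include an old transgenic mouse, as young rats may lack plaques. Re-extract its final pellet with 70% formic acid, neutralising before assay, and adopt that finish if substantial Aβ remains.

Confirm that the kits recognise both models' Aβ sequences. Extract rats and age-matched mice in mixed batches with identical homogenisation and spins, and compare proportions as well as totals, because APP overexpression affects absolute levels.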